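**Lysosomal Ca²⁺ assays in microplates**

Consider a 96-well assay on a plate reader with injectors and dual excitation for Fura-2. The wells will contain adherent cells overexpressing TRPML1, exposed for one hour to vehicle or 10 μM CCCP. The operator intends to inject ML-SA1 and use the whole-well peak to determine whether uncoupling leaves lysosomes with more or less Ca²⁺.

Averaging over a well does not turn an agonist response into a measure of storage. The signal still depends on channel opening and cytosolic clearance as well as available Ca²⁺. In these cells, this CCCP exposure increases the ML-SA1 peak but decreases the response to GPN, which releases lysosomal Ca²⁺ independently of TRPML1. The increase probably reflects channels sensitized by reactive oxygen species. An ML-SA1-only plate would thus suggest fuller lysosomes while the rough store indicator pointed the other way.

Lay out four sets of sister wells: vehicle with GPN, CCCP with GPN, vehicle with ML-SA1, and CCCP with ML-SA1. Give each well only one probe, since a first injection would deplete the store for a second. Read in Ca²⁺-free solution with 1 mM EGTA, and compare each baseline-subtracted peak with its own vehicle control.

Opposing changes do not demonstrate leakage through TRPML1. That conclusion requires a fall in luminal Ca²⁺ that depends on channel activity. Report the GPN and ML-SA1 results as two separate outcomes for every plate.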